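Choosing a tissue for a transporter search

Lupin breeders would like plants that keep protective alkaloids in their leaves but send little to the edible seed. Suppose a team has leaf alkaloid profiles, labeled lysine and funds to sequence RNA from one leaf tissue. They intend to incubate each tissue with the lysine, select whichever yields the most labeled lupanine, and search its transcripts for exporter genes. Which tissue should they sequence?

The gene list depends on identifying the producer, and separate incubations can select the wrong one. Narrow-leafed lupin epidermis is a major source, yet it loses almost its entire alkaloid pool within hours in medium.

Keep the leaf intact during labeling. Supply 5 mM ¹³C₆,¹⁵N₂-L-lysine through the cut petioles of a high-alkaloid line, with unlabeled lysine for controls. Take at least three leaves at each of 0, 6, 10, 18 and 24 hours. Only then remove the lower epidermis, freezing peel and remainder immediately. Measure both forms of lupanine by LC-MS, normalized to tissue mass and an internal standard, and calculate percent labeling as 100 × labeled / (labeled + unlabeled).

The likely source leads early in both labeled amount and percentage. Measure labeled lysine to see whether better supply explains that lead. Because rapid import remains possible, confirm with lysine decarboxylase and copper amine oxidase expression before sequencing fresh samples of that tissue. Evidence across cultivars is thin, so make these checks in the line being studied.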